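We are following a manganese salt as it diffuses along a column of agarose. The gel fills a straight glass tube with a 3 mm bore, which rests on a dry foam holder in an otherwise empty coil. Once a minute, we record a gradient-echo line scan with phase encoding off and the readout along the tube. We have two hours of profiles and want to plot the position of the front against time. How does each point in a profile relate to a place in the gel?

A scan without phase encoding adds up all the excited material at each readout position. With x along the tube and y across it,

S(x) = ∫ m(x, y) w(y) dy,

where m is the signal available within the slice and w is the fraction surviving any saturation.

When a line must be carved out of a larger object, such as a head, w sets its width. Thick vendor saturation slabs have soft edges and can leave a line far wider than their nominal gap. One then has to measure the width while reducing the gap from a positive value, entering overlap only while enough centre signal remains.

Here, however, the gel is the only source of signal. Glass, dry foam and air contribute effectively nothing, so m = 0 for |y| > 1.5 mm. The integral therefore covers only the bore, whatever shape w takes, and S(x) represents the gel's cross-section at x. No gap needs calibrating.

Fourier transform each echo and convert frequency offset to position with x = Δf/(42.58 MHz/T × g), where g is the readout gradient. Then locate the front in each profile and plot it against time.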